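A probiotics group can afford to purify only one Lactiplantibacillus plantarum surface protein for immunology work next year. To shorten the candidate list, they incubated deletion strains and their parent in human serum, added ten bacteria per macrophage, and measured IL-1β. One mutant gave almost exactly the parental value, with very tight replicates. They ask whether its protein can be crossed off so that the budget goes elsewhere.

The decision depends on what produced that equality. Write release as R = E + f(L), where E comes from extracellular bacteria and f describes the response to intracellular load L. Load equals inoculum times the fraction ingested, and the group fixed only the inoculum.

Suppose E is negligible and f(L) = aL. A deletion that halves a but doubles ingestion gives (a/2)(2L) = aL. A useful candidate then looks inert, however precise the replicates.

So L must be measured. With and without serum coating, spin each strain onto macrophages, allow 30 minutes of uptake, and apply antibiotics proven to kill both strains for an hour. Wash, lyse, and plate. Percent uptake is 100 × intracellular colony-forming units (CFU) / inoculum CFU. Read IL-1β and surviving bacteria later in parallel wells.

Dividing R by L is unsafe, since E may dominate and f may curve. Serum coating can also suppress release itself. Instead, titrate the inocula and compare matched loads within each coating condition. If a deficit emerges, keep the candidate. If uptake, survival, and release all agree, lower its priority, although redundant stimuli could still hide its activity.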